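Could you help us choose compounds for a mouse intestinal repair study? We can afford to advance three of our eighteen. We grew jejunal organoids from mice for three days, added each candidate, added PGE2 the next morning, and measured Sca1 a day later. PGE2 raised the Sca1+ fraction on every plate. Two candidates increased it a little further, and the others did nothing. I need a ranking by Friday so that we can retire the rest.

Most people would rank by the gain over PGE2 and trust the negatives because the control worked. That could retire your best candidate. Spontaneous YAP activity wanes after about 72 hours of culture, so a compound that prolongs it can enhance on Day 1 and look inert on Day 3. PGE2 works at either age and cannot expose that loss.

Mark the sixteen as negative with late addition and untested early, then rerun all eighteen before committing animals.

1. Start candidates or vehicle one day after plating, with 500 µM melatonin as a reference enhancer.
2. Renew treatments on Day 2, with and without 500 nM PGE2, and harvest everything on Day 3.
3. Within each biological replicate, subtract the candidate's Sca1+ gain over vehicle from the combination's gain over PGE2.
4. Rank reproducibly positive candidates, checking Clu expression and cell death.

The timing effect is established only for high-dose melatonin, so compare Day 1 and Day 3 starts for your finalists, using equal exposures. Any ranking you give on Friday should be labeled provisional.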